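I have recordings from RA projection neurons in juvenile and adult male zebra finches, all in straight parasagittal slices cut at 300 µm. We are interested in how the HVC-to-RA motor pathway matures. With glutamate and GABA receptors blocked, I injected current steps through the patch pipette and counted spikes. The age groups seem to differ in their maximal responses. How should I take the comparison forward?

Blaming this difference on severed HVC axons would be a mistake. That concern arises when you stimulate the tract to measure total input, because flat parasagittal cuts can lose fibers. One then mounts hemispheres dorsal side down on a slope near 26° and judges the plane by maximal evoked current. Your responses came from injected current with synapses blocked, so tract survival should matter little. Keep your slices and data. Plot firing rate against current, extract threshold current, slope and maximal rate, and compare ages with cells grouped by bird.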